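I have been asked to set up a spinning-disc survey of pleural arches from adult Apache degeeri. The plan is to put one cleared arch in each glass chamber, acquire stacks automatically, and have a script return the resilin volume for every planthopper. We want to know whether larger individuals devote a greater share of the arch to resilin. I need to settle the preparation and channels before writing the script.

Most people would begin by thresholding the blue channel, since resilin is famous for glowing blue. But the cuticle of these arches also emits blue under 405 nm excitation, so my script could add cuticle to every resilin total.

I'll give it a dye to follow instead. Acridine Orange outlines resilin in confocal images of this species, making it the first choice for our spinning disc, with a check that our filters separate the signals adequately.

Once the muscle is off, I'll take a wide-field ultraviolet photograph of each arch. The arches will then spend the night in PBS with 1% Triton X-100 and 0.01 mg/ml Acridine Orange, before going through ethanol into methyl salicylate. For the dye I need the 488 nm line and a filter passing 520–580 nm. For cuticle I need 405 nm and 410–465 nm.

One chamber will hold an unstained arch in the same mountant, imaged at matching settings. When staining stands well above that background and agrees with the photographs, I'll run the batch, scoring stained voxels as resilin and the remaining blue ones as cuticle.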